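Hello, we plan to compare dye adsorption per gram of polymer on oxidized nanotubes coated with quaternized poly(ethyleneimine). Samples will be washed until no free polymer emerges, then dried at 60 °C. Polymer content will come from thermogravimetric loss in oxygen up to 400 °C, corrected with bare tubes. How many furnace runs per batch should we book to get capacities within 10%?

Leftover free polymer is the usual concern, but your washing covers that. I would look at the denominator, which assigns everything lost to a single ingredient. If anything else leaves, and leaves only in the real sample, every replicate will be too high and averaging will preserve the error.

Exercise physiologists meet this when they count all fluid not passed as urine as retained. Water lost in stool goes into the same figure and flatters concentrated milk drinks, however many volunteers are recruited.

Your uncounted loss is probably the nanotubes themselves. With this coating they appear to burn below 400 °C, although bare tubes last to about 500 °C. Polymer content can come out two- to threefold high, making your capacities a half or a third of their true values. No number of runs will deliver 10% accuracy.

Book CHN elemental analysis instead. I would begin with triplicates of each thoroughly dried batch, the starting tubes and the same quaternized polymer that you apply. From their nitrogen mass percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). Check that the gain over bare tubes stands well clear of the scatter, and let that scatter decide whether you need more replicates. Then divide dye uptake by this polymer mass.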